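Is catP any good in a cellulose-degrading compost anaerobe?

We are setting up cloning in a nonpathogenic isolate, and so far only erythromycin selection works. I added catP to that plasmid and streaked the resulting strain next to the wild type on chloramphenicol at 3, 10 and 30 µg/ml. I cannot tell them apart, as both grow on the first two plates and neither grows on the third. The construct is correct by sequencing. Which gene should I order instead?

Try thiamphenicol before ordering another gene. The catP enzyme acetylates that drug too, and your plates only tell you about chloramphenicol, on one agar, at three doses. A marker can fail under those conditions and still select with a related compound or in liquid.

1. Make sure catP has a promoter that is strong in your host, and grow the inoculum with erythromycin so that it keeps the plasmid.

2. Prepare separate series of thiamphenicol and chloramphenicol plates at 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml, plus a drug-free plate. A dose that suits one analogue need not suit the other. Leave erythromycin out, and put the carrier on one half of each plate and the wild type on the other.

3. For each drug, note the lowest dose that completely stops the wild type and the highest at which the carrier grows. Your selection window lies between them. It can be less than twofold wide, so it could fit inside your gap between 10 and 30. If the strains again stop together, add doses just below that step.

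4. Run both series in broth, even if the plates disappoint. You may end up isolating colonies with one drug or dose and maintaining cultures with another.

5. Plate a fresh transformation within the window, alongside cells given no DNA, and check colonies for the plasmid by PCR. Heavy streaks can survive doses that single cells cannot.

6. Write down a result for each drug and medium. Today yours would read, "No selection on chloramphenicol agar at three doses; thiamphenicol and broth untested."

I cannot promise that thiamphenicol will work in an uncharacterised isolate. If everything fails, try a different chloramphenicol resistance gene before abandoning the drug, because genes against the same antibiotic can perform very differently. Should that gene select cleanly at once, you can skip the wider screen.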